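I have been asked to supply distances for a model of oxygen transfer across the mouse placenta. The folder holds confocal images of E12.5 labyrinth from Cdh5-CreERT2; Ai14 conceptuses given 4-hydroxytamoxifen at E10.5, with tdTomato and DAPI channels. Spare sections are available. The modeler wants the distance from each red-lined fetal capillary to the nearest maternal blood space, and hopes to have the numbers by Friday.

My distances depend on assigning lumens correctly, and red cannot do that. Besides endothelium and roughly 70% of hematopoietic progenitors, this pulse labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, so maternal spaces will resemble capillaries. MCT4-positive layer II should remain unlabeled.

I will image tdTomato with both MCT1 and MCT4, staining adjacent sections for CD34. Then I will measure from CD34-lined lumens across both layers to the space on the MCT1 side. Evidence for the pattern is thin, so I will confirm it in these stains first.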